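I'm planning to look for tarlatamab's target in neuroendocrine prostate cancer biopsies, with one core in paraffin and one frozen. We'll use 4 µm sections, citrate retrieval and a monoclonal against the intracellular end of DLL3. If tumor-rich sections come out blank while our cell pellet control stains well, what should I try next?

Notice that your whole readout hangs on one recognition site. Molecules without it stay invisible however sensitive the method becomes. Autometallography detects minute metal deposits in brain, yet misses metal that mass spectrometry finds, probably because only some chemical forms react.

Your antibody could be equally selective. It reads the inner end of DLL3, whereas tarlatamab grips the outer portion, so you might dismiss tumors that the drug can bind.

Limited evidence from circulating lung cancer cells suggests that altered tail splicing can abolish staining while the tumor remains responsive. A control pellet cannot reveal that. Whether it happens in prostate tumors needs checking, so stain an adjacent section with an extracellular-domain antibody validated for your fixation. Use the frozen core to amplify and sequence the tail-encoding part of the transcript, beside RNA from your control cells. Meanwhile, call the blank sections "cytoplasmic epitope not detected".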